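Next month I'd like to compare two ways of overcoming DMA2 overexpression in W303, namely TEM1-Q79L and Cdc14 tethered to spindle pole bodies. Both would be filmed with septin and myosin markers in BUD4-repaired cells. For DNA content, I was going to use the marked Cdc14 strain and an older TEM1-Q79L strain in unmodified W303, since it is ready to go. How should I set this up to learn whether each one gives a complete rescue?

Replace the older strain with the TEM1-Q79L strain you will film. Unmodified W303 has truncated bud4, which allows TEM1-Q79L to restore division fully by cytometry. With repaired BUD4 it does not, although most cells clear septins and constrict, and the cultures grow. Tethered Cdc14 restores division in nearly all repaired cells, so your current design would make two unequal suppressors look equivalent.

Confirm repaired BUD4 in four strains: wild type, DMA2 overexpression alone, and the two suppressed strains. Inspect each uninduced culture before starting.

After roughly 90 minutes of induction, film them at 30 °C, taking a frame every 2 minutes for 2 hours. Separately, arrest raffinose cultures of those four strains in G1, supply 1% galactose for the last 30 minutes, and release into raffinose plus galactose at 30 °C. Track the reappearance of 1C cells, and test growth on plates.

Tabulate septin clearance, constriction, division and growth individually. Call a suppressor complete if all four recover in that one strain, and partial if division lags, as you should expect for TEM1-Q79L.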